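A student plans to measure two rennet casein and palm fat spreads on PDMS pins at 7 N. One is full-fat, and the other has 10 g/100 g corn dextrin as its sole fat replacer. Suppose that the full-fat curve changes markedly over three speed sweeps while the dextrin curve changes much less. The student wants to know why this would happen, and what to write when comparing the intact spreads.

**1. What changes in the full-fat spread, and why?**

Its boundary friction peak becomes lower and narrower after the first sweep. The cause is unsettled. Sliding may merge fat droplets into a lubricating film, but breakdown of the casein gel could also produce the change.

**2. Does the steadier curve show that dextrin protects the droplets?**

No, it does not. Dextrin used alone nearly stops the narrowing, and lower fat or dry matter content does not account for that. Protection against coalescence is a plausible explanation, but matching sweeps do not prove emulsion stability. A claim about droplets needs direct evidence, such as microscopy after shearing.

**3. What should the student do and report?**

The student should clean the surfaces after three sweeps and run fresh full-fat spread on the same pins. If the high peak does not reappear, the pins need conditioning and the test repeating. Because pooling would shift the two recipes unequally, the report should compare mean first sweeps of fresh aliquots, show later sweeps separately, and describe the drift without assigning it a cause.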